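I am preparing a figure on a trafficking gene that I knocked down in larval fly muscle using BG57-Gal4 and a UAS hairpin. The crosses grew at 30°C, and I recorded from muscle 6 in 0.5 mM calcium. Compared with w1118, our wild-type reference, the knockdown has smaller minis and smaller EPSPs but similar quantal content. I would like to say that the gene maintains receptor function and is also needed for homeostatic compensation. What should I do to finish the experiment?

Neither claim is secure yet. A muscle driver alone can take about a third off mini amplitude at 30°C, and that temperature can prevent junctions with impaired receptors from compensating. The following plan addresses both problems.

1. Cross BG57 to a neutral hairpin. Rear these heterozygous controls alongside w1118, hairpin-only and knockdown larvae at both 30°C and 25°C.
2. Work out mean EPSP divided by mean mini amplitude for every junction. This is its quantal content.
3. Look at the neutral-hairpin group against w1118 first. Warm-reared driver controls can release around 50% more quanta. If yours do, your seemingly normal quantal content is actually a substantial drop. The available evidence covers few drivers and does not include RNAi, so you need this measurement.
4. Make knockdown versus neutral hairpin your main test, without also requiring a difference from w1118. Compare hairpin-only larvae with w1118 to reveal leak or insertion effects.
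5. Normalize the knockdown's mini amplitude and quantal content to the neutral-hairpin group, calling the ratios m and q. If m is about 1, the driver explains your small minis, and a low q suggests either lost compensation or reduced basal release. If m is lower, compensation is full at q ≈ 1/m and partial between 1 and 1/m, with no additional compensation at q ≤ 1.
6. See whether the deficit survives at 25°C, and measure knockdown at both temperatures. Recovery with equally good knockdown points to a heat-dependent failure. Recovery with weaker knockdown is inconclusive.
7. Show that a known receptor impairment producing similarly small minis is compensated under the conditions you will report. Count boutons and check input resistance too, as heat can reduce both.

I would claim a homeostatic role only if the knockdown fails in conditions where that receptor control succeeds.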